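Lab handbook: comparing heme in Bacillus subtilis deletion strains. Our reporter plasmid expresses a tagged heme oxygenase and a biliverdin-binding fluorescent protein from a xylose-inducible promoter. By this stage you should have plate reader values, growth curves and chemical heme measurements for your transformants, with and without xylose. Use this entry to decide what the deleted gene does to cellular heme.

1. Grow parent and deletion strains with induced reporter, uninduced reporter and empty vector. The empty vector matters most. Promoters leak, and a little oxygenase may disturb each genotype differently, so an apparent deficit can become an excess once the reporter is gone.
2. Match medium, heme supply and harvest time, since each affects heme.
3. Measure heme chemically per unit biomass in all six groups. Your earlier measurements describe only cells the reporter may have altered, however well they grew.
4. Calculate R = deletion heme / parent heme for each condition. Only the empty-vector R estimates the deletion's own effect.
5. Calculate log(R with reporter) − log(R with empty vector), with a confidence interval from biological replicates. A clear departure from zero shows dependence on the construct.
6. Blot uninduced cells for the tag. A band shows leakage, without proving that it caused a discrepancy.
7. Confirm the empty-vector result by both pyridine hemochrome and porphyrin fluorescence, subtracting an unheated blank from the latter to remove existing protoporphyrin. Record disagreement as unresolved.

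Evidence for reversal is thin and comes from another species, so check each strain directly.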